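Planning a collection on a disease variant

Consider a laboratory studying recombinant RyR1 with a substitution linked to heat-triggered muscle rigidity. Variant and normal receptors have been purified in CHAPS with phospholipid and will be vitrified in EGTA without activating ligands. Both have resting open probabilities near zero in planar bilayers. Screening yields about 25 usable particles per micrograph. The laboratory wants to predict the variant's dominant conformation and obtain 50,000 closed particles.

State populations on a grid reflect the preparation as well as the protein. CHAPS with lipid can favor opening enough to turn a sensitized receptor mostly open while leaving the normal receptor closed. Resting recordings miss this susceptibility because neither channel is being pushed.

The useful predictor is activity under mild stimulation, such as 2 mM ATP at 40 nM free calcium. If the variant opens much more than the normal receptor, allow for an open majority. Evidence for this behavior is narrow, and not every disease variant shows it, so classify a pilot of each protein with identical detergent, buffer, support and processing. Identify states by the inner helices and gate radius.

The number of micrographs is N/(p × f), where N is the particle target, p the usable yield per micrograph and f the desired state's fraction. Assuming that everything is closed gives 2,000 here. If only a fifth were closed, the requirement would be 10,000, before allowing for poorer mutant resolution. A usable closed class may never emerge. Interpret fractions against the matched control, and never as physiological open probabilities.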